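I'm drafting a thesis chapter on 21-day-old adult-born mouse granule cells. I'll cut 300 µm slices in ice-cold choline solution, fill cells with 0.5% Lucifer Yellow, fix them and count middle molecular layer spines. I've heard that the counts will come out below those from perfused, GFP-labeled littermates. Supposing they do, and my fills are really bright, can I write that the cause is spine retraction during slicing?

No, that goes further than your counts could take you. Such cells do show a little over half the perfused density, and bright fills can share the deficit. Retraction is a candidate, but so are thin spines that the dye fails to reveal.

To locate the gap, count anti-GFP-stained spines in perfused, unpatched slice and neurobiotin-filled cells of matching age, layer and depth, and count the fill too. Start any treatment comparison within one preparation. In the chapter, write "measured density was lower in filled cells" and offer both explanations.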